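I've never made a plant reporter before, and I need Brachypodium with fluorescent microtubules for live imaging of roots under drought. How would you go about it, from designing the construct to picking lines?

I'd build an N-terminally tagged alpha-tubulin in Bd21-3, since tagged beta-tubulins can label shoots well yet stay diffuse in roots. Allow about a year.

1. Choose a Brachypodium alpha-tubulin with strong root expression in both watered and drought datasets. Build two isotypes if possible, because incorporation is hard to predict.
2. Fuse mNeonGreen or mEGFP through a flexible linker of about ten residues, leaving the tubulin's C-terminus free.
3. Use the maize ubiquitin promoter with its first intron, in a hygromycin binary vector. Sequence the whole plasmid.
4. Transform embryogenic callus from immature embryos with Agrobacterium AGL1, selecting on about 40 mg/L hygromycin. Sow donor plants now, or book a transformation facility, as tissue culture is the hardest part.
5. Regenerate 15 to 20 independent events and screen their roots directly. Keep the dimmest with clear filaments.
6. Find T1 families segregating 3:1, then keep three homozygous T2 lines that match wild type for root growth, twisting and drought response.

If both tubulins disappoint, use a weakly expressed MAP4 microtubule-binding domain marker, which gives good contrast but can bundle filaments. A beta-tubulin with Thr166 changed to alanine is a more speculative backup, as this improves root incorporation of Arabidopsis TUB4 but would need testing in Brachypodium.

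For drought, start with PEG 8000-infused agar at around -0.5 MPa. Image epidermal cells of young, thin roots in a coverslip chamber, and match the mounting solution's water potential, because mounting in water rehydrates them within minutes.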